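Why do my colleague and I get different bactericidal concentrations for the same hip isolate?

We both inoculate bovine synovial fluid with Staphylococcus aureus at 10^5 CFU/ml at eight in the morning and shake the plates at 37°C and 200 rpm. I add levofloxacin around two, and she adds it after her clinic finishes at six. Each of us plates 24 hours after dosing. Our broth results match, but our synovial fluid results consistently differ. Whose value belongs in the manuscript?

Differences like this can arise because S. aureus keeps aggregating while the plate waits for drug. At 6 hours you are probably treating clusters 5–30 µm across. Clumps become visible at about 9 hours, so your colleague is probably treating those, possibly with more cells too. Infected joint fluid can contain either form, so choosing one value or averaging them could hide a real difference.

Repeat the work with size as the cue. These times do not hold in every lab, so first image SYTO 9-stained samples from your own plates before, at and after 6 hours. Dose one arm when most cells are in 5–30 µm clusters and none are visible by eye, and the other when clumps appear. Use an equal volume of double-strength drug in synovial fluid.

Count spare wells at each dosing, and match broth and freshly inoculated synovial controls to those loads. Precede all counts with 5 minutes of bath sonication and 30 minutes in 100 µg/ml proteinase K at 37°C. Publish both 99.9% killing concentrations, labelled by size.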